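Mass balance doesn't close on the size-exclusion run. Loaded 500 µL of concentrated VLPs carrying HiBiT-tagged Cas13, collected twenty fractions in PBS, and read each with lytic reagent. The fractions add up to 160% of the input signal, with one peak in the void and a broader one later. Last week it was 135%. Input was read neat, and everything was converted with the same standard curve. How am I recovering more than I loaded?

Most likely your input is reading low because you assayed it neat, while the column diluted the fractions and moved them into PBS. The causes to consider, in order, are:

1. The input exceeded the linear range of the reagent or reader. Dilute it until it falls in the middle of your standard curve.
2. The concentrate suppressed the signal or lysed incompletely. Serum, phenol red, sucrose or PEG can all interfere, and dilution fixes this too.
3. Background or volume errors accumulated over twenty fractions. Subtract a PBS blank and multiply each concentration by the actual fraction volume.

Read retained input at 1:10, 1:100 and 1:1,000 in PBS with 0.1% BSA, alongside standards and the peak fractions in the same diluent. If the back-calculated input rises and then levels off, use that plateau. A true value at least 1.6 times your neat result would explain the excess, and recovery somewhat below 100% is normal.

If the input doesn't change, pool equal proportions of all fractions and read that to check your sum, then run a buffer blank through the column to look for carryover.

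The void peak should contain your VLPs, and the later one is probably free Cas13 or tagged fragments. Recalculate both against the corrected input before quoting a packaged percentage.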